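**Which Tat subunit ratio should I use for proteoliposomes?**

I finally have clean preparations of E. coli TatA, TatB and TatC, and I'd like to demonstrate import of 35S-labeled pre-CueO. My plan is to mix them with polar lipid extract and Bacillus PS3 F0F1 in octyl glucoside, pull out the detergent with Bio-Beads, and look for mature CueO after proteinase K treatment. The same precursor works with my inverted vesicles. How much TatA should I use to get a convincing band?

**Best answer**

A band appears in this assay when precursor reaches the membrane, is recognized by TatC and crosses into the lumen. That first contact seems to depend on a glycolipid called MPIase. Your inverted vesicles contain it, but your proposed mixture won't have enough, so expect virtually no import at any ratio. Extra TatA helps only slightly. Get MPIase purified from E. coli first, then do this:

1. Prepare a sonicated 20 mg/mL suspension from 13 mg of E. coli polar lipids in 50 mM HEPES-KOH (pH 7.5) with 1 mM DTT.
2. Bring it to 5% octyl glucoside and leave it on ice for 15 minutes. Add 200 mg of Bio-Beads SM-2 and stir for 30 minutes at 4°C.
3. Put in 100–1,000 µg of TatA, 100 µg of TatB, 100 µg of TatC and 1 µM F0F1. Keep mixing cold for at least three hours, take out the beads, and spin at 170,000 × g for an hour.
4. Meanwhile, make phospholipid liposomes with 25% MPIase and 25% dioleoylglycerol, relative to phospholipid. Use one part per four parts of proteoliposome phospholipid to land at 5% each.
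5. Fuse them with three freeze-thaw-sonicate rounds and extrude at 0.4 µm.
6. Add pre-CueO, 1 mM ATP, 1 mM MgSO4 and a regenerating system, and leave for 45 minutes at 37°C.
7. Treat for 20 minutes at 25°C with 0.5 mg/mL proteinase K, then TCA-precipitate.

Don't look only for mature CueO. You haven't added leader peptidase, so imported protein will probably stay precursor-sized. Report everything protected as a loading-corrected fraction of input.

Your most informative control is fusion with dioleoylglycerol-only liposomes. Also try leaving out Tat, leaving out F0F1, adding protonophore, digesting in detergent, and using a twin-lysine precursor. All should lose protection. That mutant still binds MPIase membranes, so pelleting with vesicles doesn't prove import.

Don't expect much more than your inverted vesicles give. The evidence covers just two substrates from one lab, so let those controls decide for yours.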